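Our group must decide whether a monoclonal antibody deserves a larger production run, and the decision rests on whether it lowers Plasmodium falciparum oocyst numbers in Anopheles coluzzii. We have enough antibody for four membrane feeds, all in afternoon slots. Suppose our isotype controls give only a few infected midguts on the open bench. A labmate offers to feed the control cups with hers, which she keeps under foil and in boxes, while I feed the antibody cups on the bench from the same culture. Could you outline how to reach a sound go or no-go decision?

Your decision needs a reduction that can be attributed to the antibody, and that arrangement would not supply one. Dark enclosure before, during and after a P. falciparum feed leaves A. coluzzii more frequently infected and more heavily loaded with oocysts than standard lighting does. The gap arises even with simultaneous feeding and no detectable difference in how much blood they take. With only the controls covered, you could pay to produce an antibody that does nothing.

If the afternoon controls are too weak to reveal a reduction, use the dark regime for both groups in all four feeds.

1. Draw the antibody and isotype groups from one cohort, and put them in identical cups.
2. Hold them all in darkness for three hours before feeding.
3. Feed them side by side from the same culture, with foil over every cup.
4. Keep them in an opaque box for about 18 hours. Should you need several boxes, place both groups in each.
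5. Return them together to 12 hours light and 12 hours dark, and dissect them on the same day.
6. For each feed, compare the proportions infected and divide the mean oocyst count with antibody by the mean with isotype control. Judge that ratio and its uncertainty across feeds, leaving out any comparison of covered with uncovered cups as confounded.

Is this certain to work? You can rely on identical handling to remove covering as an explanation for a difference between the groups. You cannot rely on darkness to deliver good controls every time. It is only a partial remedy, because infection still varies between feeds and can remain weak. A feed with barely infected controls says little for or against the antibody, so inspect the controls first. Order the production run if the antibody consistently lowers counts against well-infected controls that were housed exactly as it was.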